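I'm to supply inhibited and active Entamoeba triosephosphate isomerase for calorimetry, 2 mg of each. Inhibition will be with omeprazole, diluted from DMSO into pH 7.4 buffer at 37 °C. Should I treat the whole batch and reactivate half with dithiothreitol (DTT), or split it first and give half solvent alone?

The first route borrows an antidote from a setting that I'm not reproducing. Change how a compound becomes reactive and its product can change too, leaving the antidote nothing to act on. Omeprazole makes DTT-cleavable disulfides after acid activation, and I have no acid step. My "active" sample could remain modified, and matching melting curves would persuade me that the drug leaves stability untouched.

With the Giardia enzyme at neutral pH, DTT stops further inactivation but brings back neither activity nor thiols, probably because cysteine forms a thioether at benzimidazole carbon 2. For Entamoeba that's only a suspicion, but I won't stake the batch on it.

I'll split first. To settle the question, I'll give a little inhibited protein 5 mM DTT for 15 minutes, then spin, desalt, remeasure protein, and compare its activity and thiol count with those of the solvent control, handled identically.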